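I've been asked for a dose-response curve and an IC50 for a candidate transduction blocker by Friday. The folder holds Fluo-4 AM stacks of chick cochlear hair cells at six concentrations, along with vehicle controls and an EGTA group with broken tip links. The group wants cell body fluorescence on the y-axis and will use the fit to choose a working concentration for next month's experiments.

The quick route would be to circle each cell in the bright plane just under the bundle and start fitting. But that plane is full of dye that appears to be stuck in organelles, and it won't dim when the channels close, even if they loaded briefly at room temperature. My curve could be nearly flat, leaving the IC50 at the mercy of noise.

I can see this from measured ratio = f + (1 − f)r, with f the trapped share of control signal and r the cytosolic ratio. As f grows, the curve's floor rises and its usable range shrinks.

So I'll make side views first, trace intensity down a few vehicle and treated cells, and box from mid-soma to just short of the base. If puncta reach that far, the upper boundary moves down at every dose. Then I'll divide mean intensities by the matched vehicle mean.

EGTA is my check, since it should land near one half. Only then will I fit, leaving the floor free and reporting the IC50 as a fluorescence-based estimate.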